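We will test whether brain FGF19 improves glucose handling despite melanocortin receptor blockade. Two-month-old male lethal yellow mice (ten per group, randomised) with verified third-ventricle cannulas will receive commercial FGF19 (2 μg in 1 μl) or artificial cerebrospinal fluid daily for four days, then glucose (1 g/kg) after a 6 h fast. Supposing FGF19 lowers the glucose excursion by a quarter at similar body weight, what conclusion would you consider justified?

The glucose curve reflects how fast glucose enters and leaves the blood, so I ask what else could flatten it. Reduced feeding could, but similar weights and a common six-hour fast make that an unlikely source of a full quarter. FGF19 could also escape into the circulation. Two micrograms is roughly 0.07 mg/kg, arriving gradually and well below the doses usually given for strong systemic effects, so I favour a brain action. The same dose given peripherally would confirm that.

Could the protein be inactive? That would matter after a null result, but inactive protein should give a curve like the vehicle's, and here the curve falls.

If FGF19 needed normal melanocortin signalling, I would likewise expect little response, because ectopic agouti antagonises MC4R in these mice. That antagonism is competitive and largely spares MC3R, which limits how broadly I can word the claim, but it is the blockade the experiment set out to test.

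I would conclude that centrally delivered FGF19 improves glucose tolerance in male lethal yellow mice despite agouti-mediated melanocortin blockade, without requiring weight loss. Fully intact MC4R signalling is therefore unnecessary, although I would not claim that melanocortins contribute nothing or that the response equals the wild-type one.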